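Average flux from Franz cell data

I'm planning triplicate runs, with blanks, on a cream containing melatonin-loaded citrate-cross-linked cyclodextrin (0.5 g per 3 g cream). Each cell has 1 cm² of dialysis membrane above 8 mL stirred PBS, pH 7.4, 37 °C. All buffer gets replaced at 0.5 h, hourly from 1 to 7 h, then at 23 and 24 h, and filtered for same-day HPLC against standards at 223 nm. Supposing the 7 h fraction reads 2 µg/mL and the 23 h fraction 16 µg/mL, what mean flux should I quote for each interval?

Quote 16 µg/cm²/h for 6–7 h and 8 µg/cm²/h for 7–23 h.

Mean flux is concentration multiplied by receptor volume, divided by membrane area and collection time. Because you replace all the buffer, each fraction contains only what crossed since the previous change, so no carry-over correction is needed.

The 7 h fraction contains 2 µg/mL × 8 mL = 16 µg, collected through 1 cm² in one hour. The 23 h fraction contains 16 µg/mL × 8 mL = 128 µg, collected through the same area in 16 hours.

Could melatonin breakdown during the long collection explain the lower figure? About half of that fraction would have to disappear, whereas melatonin degrades slowly in PBS at pH 7.4. Overnight collection and same-day analysis should cost roughly a few percent at most under ordinary laboratory conditions, so the halving reflects slower release, as expected when the cream near the membrane becomes depleted.

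Calculate the flux for each cell separately, then report the mean and standard deviation of the three for each interval.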